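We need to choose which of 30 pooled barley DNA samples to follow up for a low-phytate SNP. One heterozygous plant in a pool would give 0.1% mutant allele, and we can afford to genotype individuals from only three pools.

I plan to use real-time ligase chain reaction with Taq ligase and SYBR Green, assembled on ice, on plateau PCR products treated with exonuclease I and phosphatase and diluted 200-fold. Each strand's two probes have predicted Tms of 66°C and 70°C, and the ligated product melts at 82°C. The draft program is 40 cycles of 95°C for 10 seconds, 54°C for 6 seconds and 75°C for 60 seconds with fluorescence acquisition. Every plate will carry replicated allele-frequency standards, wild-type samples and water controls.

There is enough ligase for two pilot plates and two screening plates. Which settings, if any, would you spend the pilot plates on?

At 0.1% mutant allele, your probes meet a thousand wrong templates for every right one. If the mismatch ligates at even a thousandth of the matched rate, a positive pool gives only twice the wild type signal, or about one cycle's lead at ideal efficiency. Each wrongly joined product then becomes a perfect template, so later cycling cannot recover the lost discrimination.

So where in the cycle does the ligase have time to make mistakes? Mismatched probes can bind at 54°C, but you allow only six seconds there. You then give a thermostable enzyme a full minute at 75°C. Although that exceeds the predicted probe Tms, melting is gradual and SYBR Green stabilises duplexes, so a small fraction of probes may keep binding to wild type and being joined. Even a little of this could obscure a 0.1% allele, and acquiring fluorescence should not take a minute.

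I would use the pilots to shorten the read hold. On the first plate, set it to 30 seconds and run the standards with plenty of wild-type and 0.1% replicates. On the second, repeat the layout at the shortest hold your instrument supports, checking that the fluorescence curves remain clean. Judge them by how far the 0.1% standard runs ahead of wild type relative to replicate scatter, since efficient amplification alone says nothing about background. Use the better hold for both screening plates.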